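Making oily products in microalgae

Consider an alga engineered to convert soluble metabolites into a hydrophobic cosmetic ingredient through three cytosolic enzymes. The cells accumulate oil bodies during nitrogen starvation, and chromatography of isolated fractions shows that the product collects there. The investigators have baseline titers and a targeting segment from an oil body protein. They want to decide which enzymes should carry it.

Tagging all three promises efficient transfer of intermediates, but oil bodies have limited surface, and anchored proteins appear to compete for it. A combination can lose half or more of the yield of its best member. Adding tags cumulatively also hides whether a loss reflects crowding or a damaged enzyme.

Begin with one anchored enzyme per line. Choose the enzyme whose substrate most prefers oil at cytosolic pH, usually the last. Build inward-facing and cytosol-facing versions if possible, because orientation may alter access to substrate. Compare them with the parent and with a line anchoring only the first enzyme. That enzyme should face the cytosol, where its soluble substrate is found.

Verify localization by microscopy. In gentle lysates, proteinase K should digest outward cargo and spare inward cargo. Then combine only beneficial fusions, blotting each protein alone and in combination. Reduced abundance suggests competition.

This guidance rests on few pathways, and co-anchoring sometimes matches or slightly exceeds a single fusion. Settle the matter in the alga by measuring every combination alongside the best singly anchored line.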